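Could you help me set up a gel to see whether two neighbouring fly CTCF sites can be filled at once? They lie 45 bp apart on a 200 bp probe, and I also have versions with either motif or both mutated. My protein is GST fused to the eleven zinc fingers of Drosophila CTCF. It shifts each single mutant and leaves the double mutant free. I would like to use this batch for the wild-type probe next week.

Your batch is suitable. The isolated fingers cause trouble when screening untested sites, because they can miss some that full-length CTCF binds. Each of your single mutants retains just one site, and both shift, so your protein already binds both sites. Go ahead with an ordinary titration.

1. Hold the wild-type probe at a low, fixed concentration and increase protein in twofold steps around the amount that worked before.

2. Run the three mutant probes in parallel, with lanes for no protein and GST alone.

3. Keep your existing buffer, incubate for 15 minutes at room temperature, and separate on a cold native gel.

4. Use the single mutants to locate the singly occupied complex. Look for a slower wild-type band that grows as protein increases.

If that slower band is absent from the single mutants at the same protein amount, it supports simultaneous occupancy. If they show it too, suspect aggregation or nonspecific binding. Report the result as binding by the finger domain in vitro.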